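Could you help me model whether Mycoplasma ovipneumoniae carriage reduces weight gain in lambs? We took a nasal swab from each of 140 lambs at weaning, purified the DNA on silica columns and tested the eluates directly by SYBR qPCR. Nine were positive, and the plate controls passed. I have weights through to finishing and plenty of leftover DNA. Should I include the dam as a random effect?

Sheep nasal extracts can remain so inhibitory after column purification that infected animals test negative. Your comparison group may therefore contain many carriers, which would blur any growth effect regardless of how you model the dam. Plate controls cannot reveal this.

First retest all 140 extracts, undiluted alongside 1:10, and accept either well if its melt peak is right. Your positives could multiply, because the inhibition relieved can outweigh the target lost. Subtract the undiluted Cq from the diluted Cq, and read values well below 3.3 as inhibition. Above all, count the lambs detected only after dilution against those detected only without it. The gain is poorly established across assays, so keep the undiluted calls if the shift is about 3.3 and no new positives appear.

Then fit your model, with dam as a random effect if there are siblings, and name the predictor "detectable nasal shedding". Diluted nasal extracts can still miss most carriers. To study carriage itself, collect nasopharyngeal swabs, which are richer in target and less inhibitory.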